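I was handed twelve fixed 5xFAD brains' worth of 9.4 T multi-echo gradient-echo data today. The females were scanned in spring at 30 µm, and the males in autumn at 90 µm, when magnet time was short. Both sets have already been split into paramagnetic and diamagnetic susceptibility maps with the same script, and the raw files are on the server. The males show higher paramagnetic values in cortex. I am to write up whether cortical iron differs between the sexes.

Normally I would compare cortical means, assuming big voxels at worst cancel both components a little. But the two don't shrink together. With DECOMPOSE-QSM, going from 30 to 90 µm raises mean paramagnetic susceptibility while lowering diamagnetic magnitude, so the males could look iron-rich with identical tissue. I'll crop the females' complex k-space to 90 µm at the same field of view, then redo unwrapping, background removal, per-echo inversion and decomposition, keeping kernels fixed in millimeters. Averaging finished maps would miss the bias. Only then will I compare the sexes.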